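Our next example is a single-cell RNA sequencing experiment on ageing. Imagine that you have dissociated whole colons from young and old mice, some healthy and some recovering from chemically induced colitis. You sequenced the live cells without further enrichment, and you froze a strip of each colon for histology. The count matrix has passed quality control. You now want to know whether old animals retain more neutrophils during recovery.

Most of you would begin by selecting every cell with Ly6g transcripts. In this tissue, much of that selection could be epithelium. Distal absorptive colonocytes express Ly6G as both RNA and protein without any inflammation, while proximal epithelium has little or none. They can carry more of the transcript than neutrophils do, so raising your cutoff won't rescue you. Neither will subtracting healthy values, because injury and repair change the colonocyte population.

Instead, begin by marking epithelial clusters with Epcam and Krt8. Next, identify neutrophils as cells expressing Csf3r and Cxcr2 without those epithelial genes. These two decisions matter more than anything that follows.

Third, resist discarding cells as doublets just because they contain both Ly6g and Epcam. That combination is normal for a distal colonocyte, so demand other evidence before removing them.

Fourth, confirm that every sample covers the same stretch of bowel, measured from the anus. Then, for each mouse, divide neutrophils by all recovered cells. Healthy animals should sit close to zero. Dissociation loses neutrophils disproportionately, so this fraction understates their share of the tissue.

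Finally, check the answer in your frozen strips. Use neutrophil elastase, EpCAM and DAPI, piloted on healthy proximal, healthy distal and inflamed samples. At a fixed position, set epithelial cells aside and count the elastase-positive cells that remain, confirming lobed or ring-shaped nuclei in some. Inspect the epithelium and any crypt abscesses manually. Express each animal's total per length of muscularis mucosae, because swollen tissue gains area.

Bear in mind that this expression pattern rests on limited work in female BALB/c mice, and the counting procedure has not been benchmarked. Plot Ly6g beside Epcam and Csf3r in your own animals, at both ages, and see which cells carry it.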